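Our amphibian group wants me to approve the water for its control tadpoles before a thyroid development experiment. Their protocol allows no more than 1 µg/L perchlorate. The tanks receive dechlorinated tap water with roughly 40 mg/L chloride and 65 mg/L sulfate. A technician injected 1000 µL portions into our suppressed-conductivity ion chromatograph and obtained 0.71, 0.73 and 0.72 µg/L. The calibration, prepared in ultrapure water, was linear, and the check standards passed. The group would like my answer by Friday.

I cannot approve this water yet. The triplicates show precision, and the check standards show that the instrument works in pure water. Neither tells me how perchlorate responds in tank water.

With so large an injection, ordinary chloride, sulfate, nitrate and carbonate produce a broad peak whose tail distorts the perchlorate signal. Near 1 µg/L, I could be losing a third to a half. The loss worsens as volume rises and concentration falls, and switching to peak height will not cure it.

My provisional estimate is true concentration = reading / recovery. A recovery of 0.5–0.7 would turn 0.72 into about 1.0–1.4 µg/L. That range is borrowed from thin evidence, and other labs have had mixed results, so I need my own figure.

1. I will measure the major anions and prepare perchlorate-free water to match.
2. I will spike it at 1 and 5 µg/L and inject 500, 700 and 1000 µL alongside equal ultrapure-water standards. The low spike matters most, because a high spike or standard additions can understate the loss.
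3. I will divide each spiked response by its standard's response, then choose a volume that gives 85–115% recovery with enough sensitivity.
4. If none does, there is too little perchlorate to dilute, so I will use barium/silver/hydrogen-form cartridges. I will rinse them with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. Our calcium is unknown, so I will add calcium chloride for the barium resin.
5. I will treat blanks and low spikes identically and require a resolution of at least 1.3 from neighbouring peaks. Cleanup supports reporting to roughly 1.5 µg/L, so anything lower needs validating.
6. I will confirm the result by matrix-matched calibration or mass spectrometry.

Until then, the group should treat this as a probable exceedance awaiting confirmation.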